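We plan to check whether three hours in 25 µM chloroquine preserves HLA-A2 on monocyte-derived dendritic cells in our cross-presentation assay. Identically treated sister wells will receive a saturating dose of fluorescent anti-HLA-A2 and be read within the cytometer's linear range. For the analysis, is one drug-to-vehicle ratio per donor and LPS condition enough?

A single saturating dose does invite suspicion, because an output at its maximum can hide a partial defect. Severe chemical stress, for example, conceals the delay in stress granule formation after androgen receptor knockdown, probably by overriding the receptor's role. Similarly, chloroquine can lower HLA-A2 while T cells respond normally to abundant peptide, probably because they are saturated.

But such masking requires a signal that stops rising as HLA-A2 increases. You are measuring bound antibody on a linear detector. Saturation here means that essentially every accessible molecule is labelled, so half the HLA-A2 gives about half the signal.

Use your planned analysis. Subtract background, divide drug by vehicle for each donor, and summarise the ratios with a confidence interval for each LPS condition.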